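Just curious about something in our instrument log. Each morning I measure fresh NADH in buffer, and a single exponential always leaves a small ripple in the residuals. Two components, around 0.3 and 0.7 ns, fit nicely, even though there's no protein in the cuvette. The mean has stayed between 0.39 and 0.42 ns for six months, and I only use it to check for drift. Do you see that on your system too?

I don't have a system of my own, but yes, that is the expected behaviour of NADH in buffer. Components near 0.3 and 0.7 ns, with a mean around 0.4 ns, agree well with published room temperature measurements.

You don't need protein to get two lifetimes, because free NADH adopts more than one conformation. The components have often been assigned to folded and extended forms, although there is evidence that they reflect different configurations of the nicotinamide group itself. The single 0.4 ns "free" lifetime used in cell work is a convenient average, since cellular decays rarely allow those two to be resolved alongside the bound signal.

A range of 0.39 to 0.42 ns over six months is reassuringly stable, so I'd carry on with the same fit settings and keep logging the mean, which is steadier than either component. If you don't already, jot down the temperature too. The lifetime shortens as the solution warms, which may explain some of your small spread.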